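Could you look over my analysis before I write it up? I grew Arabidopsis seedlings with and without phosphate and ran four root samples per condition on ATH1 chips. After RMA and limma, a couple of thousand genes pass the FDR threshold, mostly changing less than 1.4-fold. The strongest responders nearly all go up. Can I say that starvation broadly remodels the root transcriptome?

Hold that claim for now. A lopsided response can leave RMA values biased according to brightness, making steady genes significant. This could explain most of your list. A fold cutoff would hide many artifacts, but their p-values would still make your FDR optimistic.

Graph the difference between condition means against average log2 expression, and smooth it with lowess. Be concerned if the trend tilts or curves and your hits follow it.

In that case, use global rank-invariant set normalization. Starting with N noncontrol probe sets, rank each chip and eliminate the (N − 5000)/4 whose ranks have the greatest variance over all eight chips. Re-rank and repeat until 5,000 remain. Let r be each probe set's mean after omitting its two highest and two lowest values. For each chip's values x, fit x − r against (x + r)/2 by lowess, span 0.25, using just those 5,000. Including everything could erase real induction. Interpolate and subtract the curve throughout.

Check that the trend straightens and replicates tighten, then rerun limma and compare lists. A uniform shift in all transcripts remains undetectable.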